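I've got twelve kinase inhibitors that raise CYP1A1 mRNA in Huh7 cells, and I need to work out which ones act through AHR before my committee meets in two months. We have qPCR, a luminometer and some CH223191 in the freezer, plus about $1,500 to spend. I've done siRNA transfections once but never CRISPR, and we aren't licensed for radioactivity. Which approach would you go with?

Go with AHR siRNA and CYP1A1 qPCR, using your CH223191 as supporting evidence. The antagonist alone can miss some ligands, and CRISPR would take too much of your two months.

Spend two weeks optimising knockdown with two independent siRNAs and a non-targeting control. Reverse transfect at 10 to 20 nM with RNAiMAX, wait 48 to 72 hours, and look for about 80% loss of AHR mRNA and a much weaker response to 100 nM FICZ.

Then test all twelve at a submaximal, nontoxic dose for four to six hours, with vehicle and FICZ controls, in three independent experiments. Include an arm pretreated for an hour with 10 µM CH223191. Allow roughly $800 for siRNAs, transfection reagent and FICZ, and the rest for RNA and qPCR supplies. Dosing in 96-well plates with direct lysis saves handling, but price it first.

Call a compound AHR-dependent if both siRNAs reduce its response about as much as they reduce FICZ's, even if CH223191 barely affects it. The kinase inhibitor SU5416, for example, acts through AHR yet can largely escape CH223191 in short hepatoma reporter assays. This varies between labs, so check any unblocked compound against your knockdown. Compare expression against one common vehicle control, because knockdown also lowers basal CYP1A1. This shows dependence rather than direct binding.

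If knockdown stays poor, use 1 µM GNF351 as a second antagonist, and treat compounds that resist both as unresolved. I'd skip a luciferase reporter, since it adds little here and some kinase inhibitors interfere with the enzyme.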